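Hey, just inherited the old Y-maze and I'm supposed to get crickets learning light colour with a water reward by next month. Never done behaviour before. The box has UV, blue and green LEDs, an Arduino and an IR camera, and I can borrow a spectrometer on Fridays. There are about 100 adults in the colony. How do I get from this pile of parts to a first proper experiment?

Aim for one simple experiment: can thirsty crickets learn blue versus green for a drop of water? Leave UV for later, and expect most of the work to be getting them to walk and drink calmly.

In week one, house about 60 adults in numbered cups with food and shelter. Program the Arduino to put either colour in either arm, and check the camera works in a dark room at around 26 °C. On Friday, measure both LEDs from the choice point, match their photon flux, and record settings for half and double that level.

In week two, pilot with a dozen animals. Remove water for two days, extending to three if they won't drink promptly, and weigh them to keep an eye on condition. Check that naive choices are roughly even for both colour and side. Check arm time over the four minutes your final test will use too, since time and first choice needn't balance together. Move them in a tube they walk into, since grabbed crickets tend to freeze or bolt.

In week three, start 20 trained animals and 20 controls in staggered batches. Reward blue for half the trained group and green for the rest. Try six trials daily for four days, at least five minutes apart, shuffling sides and brightness. Allow three minutes to choose, and give a few microlitres only after a correct choice, so humidity can't guide them and they stay thirsty. Controls get the same runs and a similar amount of water later in their cups. Wipe the maze with 70% ethanol between trials and let it dry.

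Finish with a four-minute test without water, scoring the share of arm time spent with the rewarded colour. Assign each control a nominal rewarded colour and compare groups using one score per cricket, logging non-choosers separately. That leaves week four for overruns.

If the pilot animals won't run the maze, train them in their cups, pairing one colour with water and the other with strong salt solution, and use the maze only for testing.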